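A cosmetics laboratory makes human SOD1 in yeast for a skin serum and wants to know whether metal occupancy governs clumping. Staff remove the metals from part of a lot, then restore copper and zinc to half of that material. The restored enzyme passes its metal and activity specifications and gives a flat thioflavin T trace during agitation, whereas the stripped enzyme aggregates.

Metal and activity readings can stay normal when copper irreversibly oxidizes free cysteines. A flat trace thus has two candidate causes, binding and modification. Binding alone predicts unchanged thiols, so compare maleimide-PEG gel shifts across untreated, stripped and restored enzyme. It also predicts reversibility, so remove the metals again and look for renewed aggregation. Untreated enzyme bypasses restoration, so check whether it aggregates where restored enzyme resists. If either prediction fails, estimate protection from untreated versus stripped enzyme, with measured occupancies. Such failure makes oxidation suspect without proving it responsible.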